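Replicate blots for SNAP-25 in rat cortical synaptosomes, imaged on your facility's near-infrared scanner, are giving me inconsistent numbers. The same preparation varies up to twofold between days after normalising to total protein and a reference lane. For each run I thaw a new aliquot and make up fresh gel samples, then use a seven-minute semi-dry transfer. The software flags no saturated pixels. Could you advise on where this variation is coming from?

I would look first at how you heat the gel samples. SNAP-25 forms SDS-resistant SNARE complexes with syntaxin and synaptobrevin, so the amount running at 25 kDa depends on how completely each day's heating dissociates them. Total protein cannot correct for that, nor can a separately prepared reference.

In order of likelihood, I would check:

1. Incomplete dissociation. Split one aliquot, treat at 37, 70 and 100 °C for 10 minutes, and probe the uncut membrane. Higher bands that disappear as the monomer grows would support this. Standardise on 95 to 100 °C for 5 to 10 minutes in 2% SDS with fresh DTT, checking the block with a thermometer.

2. Nonlinear signal. SNAP-25 is abundant enough to saturate membrane or antibody binding without saturating any pixels. Run twofold dilutions from 10 to about 0.3 µg and work where the signal is proportional.

3. Uneven transfer. Load the same sample across a gel, with a second membrane behind the first. Positional differences or signal on the backing sheet call for 0.2 µm membrane and consistent stack wetting, or wet transfer at 100 V for an hour.

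For the next series, denature one large batch of each sample and the reference together, and freeze single-use portions. If the variation disappears, it arose in preparation, which includes sampling, since synaptosomes settle quickly and need mixing before pipetting.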